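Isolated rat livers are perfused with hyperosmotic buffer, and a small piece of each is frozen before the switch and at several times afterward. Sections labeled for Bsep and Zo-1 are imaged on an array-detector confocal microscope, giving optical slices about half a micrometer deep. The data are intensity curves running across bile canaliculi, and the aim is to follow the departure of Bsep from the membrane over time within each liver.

Start with what a pixel records. Its membrane signal is roughly the transporter density multiplied by the membrane area within the focal volume. To follow density, we need a position where that area is fairly reproducible.

At the center of a canaliculus, a thin slice may contain many microvilli or mostly fluid. Area therefore varies independently of retrieval, whichever detector is used. Dividing by cytoplasm does not cancel this variation, and an inside/total fraction inherits it.

Two resolved, equally bright Zo-1 peaks, however, place membrane in the focal plane. We therefore choose such curves, discard the center, and define M as Bsep summed in 0.5 µm windows centered on both peaks.

Retrieved protein enters the adjacent cytoplasm. Let N be the signal in the next 0.5 µm outward and F that in a deeper 1 µm window, again on both sides. Retrieval drains M and feeds these zones, so **M/(N + F)** falls. Follow its mean over time, with livers as replicates.

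This optical argument remains untested, so confirm that known retrieval lowers the ratio on your instrument.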